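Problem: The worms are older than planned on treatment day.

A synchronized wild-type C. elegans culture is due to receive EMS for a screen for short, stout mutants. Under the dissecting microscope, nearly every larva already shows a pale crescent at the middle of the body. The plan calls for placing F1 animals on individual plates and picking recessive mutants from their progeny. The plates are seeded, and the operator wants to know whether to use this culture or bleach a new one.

Use this culture. The crescent marks L4, which suits this screen.

Parental age becomes a concern when dominant mutants are chosen by their appearance in the F1. An EMS lesion may take several divisions to become a mutation, so late treatment can produce an F1 that looks mutant but apparently lacks the change in its germline. Such screens are better started at about L2. Here, however, mutants are picked in the F2. Any mutation that is homozygous in those animals has already passed through the F1 germline, so restarting would solve nothing.

1. Wash the larvae off their plates in M9 buffer and rinse away the bacteria.
2. Expose them to the usual dose, commonly 50 mM EMS for four hours at 20°C with gentle rotation. EMS is a volatile mutagen, so wear suitable gloves, work in a fume hood, and inactivate waste according to local rules.
3. Wash the worms several times and let them recover on food.
4. Move healthy animals to fresh, numbered plates and allow them to lay eggs.
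5. Single the F1 as planned, recording which parental plate supplied each one. Carriers of recessive mutations should look normal, so do not choose them by shape.
6. Inspect each F2 brood. A heterozygous F1 should give about one-quarter mutant offspring if the mutation is fully penetrant and does not reduce survival.
7. Pick several short animals from each positive plate onto separate plates, since some may be sterile. Treat mutants from the same F1 as a single isolate.
8. Confirm the phenotype in the F3, then outcross and freeze the lines before mapping them.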